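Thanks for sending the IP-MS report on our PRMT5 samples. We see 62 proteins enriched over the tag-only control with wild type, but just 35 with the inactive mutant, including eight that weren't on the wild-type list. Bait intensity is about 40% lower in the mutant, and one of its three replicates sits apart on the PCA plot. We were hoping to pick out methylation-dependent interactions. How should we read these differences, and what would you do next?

I wouldn't read these as methylation-dependent interactions yet. With 40% less bait and one divergent replicate, many proteins could miss the cutoff despite binding equally well. The 27 shared proteins are your most secure interactors, while the 35 found only with wild type and eight only with mutant remain candidates.

Check the outlier first, looking at bait recovery, total intensity, missing values and contaminants. If it explains the bait deficit, the problem is probably technical, and reinjecting leftover digest will distinguish a bad run from a bad pulldown. Analyse with and without it, but exclude it only for an identifiable fault.

Next, compare mutant directly with wild type. Take all 70 proteins, normalise to PRMT5 and use a moderated test such as limma, starting at 5% FDR and a twofold change. Distrust hits driven by imputation. MEP50 should track the bait, so a relative drop would suggest impaired complex assembly. Look closely at the eight, since gains despite less bait could reflect trapped substrates.

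For the next experiment, I'd use four replicates with matched bait expression and add wild type treated with a PRMT5 inhibitor, such as 1 µM GSK591 for three days, confirming loss of SDMA by blot. This matters because endogenous PRMT5 can still methylate partners in mutant cells, and the substitution may alter conformation or binding independently of methylation, even at matched bait levels. A second active-site mutant could share that defect. Prioritise proteins that shift with both mutation and inhibition for reciprocal co-IP, and treat changes seen only with the mutant as unresolved.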